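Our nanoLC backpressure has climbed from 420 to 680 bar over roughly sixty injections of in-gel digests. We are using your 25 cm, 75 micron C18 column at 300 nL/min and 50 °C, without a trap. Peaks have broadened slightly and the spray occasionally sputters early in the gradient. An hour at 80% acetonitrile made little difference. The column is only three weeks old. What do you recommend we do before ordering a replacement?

The likeliest cause is fine gel debris at the column inlet, which is common without a trap and will not dissolve in acetonitrile. A partly blocked emitter is next, given the sputtering, followed by a restriction in the transfer line or valve.

To locate it, record the pressure at 300 nL/min, 50 °C and starting conditions, then remove the emitter, if separate, and finally the column. Switch off the voltage and depressurize before opening each fitting.

- If removing the emitter eliminates most of the extra 260 bar, replace the emitter.
- If pressure stays high without the column, work upstream and flush or replace the blocked line or filter.
- If the column is responsible and has a bare silica inlet without a frit, trim off 5 to 10 mm and reconnect. Do not cut columns with factory-attached fittings.
- If it cannot be trimmed, backflush to waste at 100 to 200 nL/min for 30 to 60 minutes, but only if its instructions permit reversal. An unfritted inlet will lose packing.
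- If neither is possible, try 50% isopropanol with 0.1% formic acid for two hours, starting at 100 nL/min and watching the pressure. This can remove hydrophobic deposits, though not gel.

Afterward, re-equilibrate and run a standard digest. Pressure within about 15% of the original, with normal peak widths, means you can carry on. If sputtering persists, purge the pumps, remake the outlet connection and try a fresh emitter. Replace the column if it still holds the excess pressure or peaks remain broad with sound connections.

To prevent a repeat, clean the digests on C18 StageTips, which also catch gel fragments. Spin the reconstituted peptides at 16,000 × g for 10 minutes and leave the bottom few microliters behind. A trap adds inexpensive protection, and logging the starting pressure of each run will reveal a troublesome batch early.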